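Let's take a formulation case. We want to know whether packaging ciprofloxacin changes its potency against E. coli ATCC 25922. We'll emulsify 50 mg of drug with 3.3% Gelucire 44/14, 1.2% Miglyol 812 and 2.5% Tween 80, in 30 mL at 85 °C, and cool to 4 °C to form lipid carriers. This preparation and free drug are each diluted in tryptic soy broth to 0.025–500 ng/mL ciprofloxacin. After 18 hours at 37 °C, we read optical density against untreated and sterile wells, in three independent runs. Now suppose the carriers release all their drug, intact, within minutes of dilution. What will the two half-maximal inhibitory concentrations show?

Once the carriers have released their contents, both sets of wells hold the same concentration of dissolved, intact ciprofloxacin. A delay of minutes is negligible in an 18-hour incubation, so any difference would have to come from the other ingredients. We might wonder whether the lipids and surfactant inhibit growth or help the drug enter cells, and we can judge that from how much reaches the wells.

The preparation contains about 1.7 mg/mL ciprofloxacin and, at 7% in total, roughly 70 mg/mL excipients, a ratio of about 42 to 1. This strain is very sensitive, with half-maximal inhibition expected at roughly several nanograms per millilitre. At 10 ng/mL of drug, we carry over only about 0.4 μg/mL of excipients, including 0.15 μg/mL of Tween 80. Even the highest dose brings only about 21 μg/mL in total, and there the antibiotic alone already stops growth.

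E. coli, protected by its outer membrane, readily grows in Tween 80 at around 1 mg/mL, thousands of times the level near the midpoint of our curve. These traces of mild surfactants and lipid are far too small to inhibit growth, appreciably alter permeability or cloud the wells there.

We therefore expect overlapping dose-response curves and the same half-maximal inhibitory concentration, within run-to-run variation. Packaging will leave ciprofloxacin's potency unchanged in this assay.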